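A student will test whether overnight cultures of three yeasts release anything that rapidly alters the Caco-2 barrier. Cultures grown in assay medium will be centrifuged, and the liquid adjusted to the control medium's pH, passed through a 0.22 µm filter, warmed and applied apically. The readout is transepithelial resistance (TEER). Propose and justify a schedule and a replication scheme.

Acidification by the cultures is no concern, because pH is matched. The design does compare a whole preparation with plain medium, which can let sheer bulk pass for biological activity. Live yeast raise TEER nonspecifically for about six hours, possibly by settling on the monolayer, and can thereby disguise junction damage. That problem requires yeast cells in the insert, however, and the filter removes them. TEER is suitable, and early readings can be used.

The student should record a baseline, then read immediately after addition and at about 90 minutes, handling medium controls identically. Triplicate inserts on at least three days, each with fresh cultures, make a reasonable start. Blank-corrected values should be normalised to baseline and compared with controls, with each day counted as one replicate.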